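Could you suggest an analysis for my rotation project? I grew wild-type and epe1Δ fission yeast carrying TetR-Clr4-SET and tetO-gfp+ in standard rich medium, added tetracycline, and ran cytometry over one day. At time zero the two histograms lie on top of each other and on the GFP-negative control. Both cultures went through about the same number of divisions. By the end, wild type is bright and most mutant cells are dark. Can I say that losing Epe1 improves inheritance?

Yes, you can. Late dark fractions mislead when cells enter the experiment poorly silenced, as can happen when Epe1 is lowered through git3Δ or low glucose. Your time-zero histograms show that both strains began fully off, so use the standard analysis. Place one gate at the 99th percentile of the GFP-negative control and keep it for every sample. For each replicate, divide the final off fraction by the initial one, then plot retention by strain. With division numbers also similar, higher retention in epe1Δ supports better inheritance of silencing.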